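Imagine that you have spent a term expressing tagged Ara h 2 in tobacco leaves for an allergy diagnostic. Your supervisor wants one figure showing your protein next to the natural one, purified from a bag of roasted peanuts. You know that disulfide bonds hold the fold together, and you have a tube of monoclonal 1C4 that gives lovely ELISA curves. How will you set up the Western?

Put DTT in both samples, at 75 mM final, and give them ten minutes at 95 degrees in SDS buffer. I know those disulfides and ELISA curves tempt you to skip it, but neither predicts what happens on a membrane. Skip it, and your recombinant lights up while the peanut lane may show nothing whatsoever. Your control has vouched only for itself. We don't know why, and this is one antibody with roasted peanuts, so run non-reduced lanes too, well apart, and choose by what reveals the natural protein.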